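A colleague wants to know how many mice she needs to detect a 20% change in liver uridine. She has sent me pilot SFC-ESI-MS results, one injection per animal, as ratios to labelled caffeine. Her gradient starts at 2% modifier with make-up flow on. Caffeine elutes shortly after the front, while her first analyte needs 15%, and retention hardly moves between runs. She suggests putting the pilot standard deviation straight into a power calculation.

I'll recommend trying a start of about 11% modifier and, if it checks out, remeasuring the pilot extracts before fixing the number of mice. That is a few points below her first analyte. At present the standard elutes in CO2-rich flow, where the electrospray can pulse regardless of make-up or stable retention. Some of her apparent variation between animals could therefore be noise in the denominator.

Independent RSDs add approximately in squares, and the required group size scales roughly with variance. If the standard contributes as much variance as everything else combined, I would be recommending about twice the mice she needs.

I can't promise an improvement, as the evidence is slight and the effect depends on the equipment. She should inject one spiked liver pool about six times at each start, then compare RSDs for caffeine, uridine and their ratio. Early analytes must stay resolved. If caffeine joins the solvent front or still worsens precision, she should switch to labelled uridine. I'll then calculate group size from the spread of the remeasured extracts.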